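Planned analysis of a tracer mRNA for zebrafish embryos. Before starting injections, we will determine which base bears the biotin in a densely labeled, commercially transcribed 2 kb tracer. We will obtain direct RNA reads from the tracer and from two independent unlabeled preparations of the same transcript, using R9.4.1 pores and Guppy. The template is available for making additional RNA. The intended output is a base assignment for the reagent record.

Primary analysis. We will compute mismatches / (matches + mismatches) per site, subtract the corresponding control rate as a provisional normalization, and rank the differences. Enrichment in the upper 100 sites relative to the lower 100 will define the candidate base. Per-base totals are unsuitable because biotinylated cytidine mimics pseudouridine's rise at U. Both that effect and ranking's success are known from one heavily modified synthetic template, and need checking in this tracer. Ranking is not dependable for 2′-O-methylation.

Cause of any U rise. Modified C might disturb U calls within the pore's roughly five-nucleotide window, or biotin might impair whole reads. The question is open. We will compare U sites with and without a nearby C, matched for baseline error. Excess confined to sites near C would favor a local effect, and we would treat hits as windows. Similar excess in both would favor general degradation, and we would not locate labels from U hits. Neither outcome changes how we assign the base.

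Decision rule. We will first run pooling and ranking on a biotinylated cytidine standard and both controls. Should ranking miss C, or the controls ranked against each other show similar enrichment, we will use mass spectrometry. Otherwise, the ranked candidate enters the record.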